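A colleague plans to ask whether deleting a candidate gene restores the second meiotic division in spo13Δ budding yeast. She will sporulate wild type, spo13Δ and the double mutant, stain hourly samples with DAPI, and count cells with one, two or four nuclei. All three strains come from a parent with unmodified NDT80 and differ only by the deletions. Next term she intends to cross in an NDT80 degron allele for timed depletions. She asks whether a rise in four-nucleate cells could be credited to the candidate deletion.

The detail that matters is that Ndt80 is untagged in all three strains being counted. The degron enters the project only with next term's cross.

A reviewer looks for this because degron-tagged Ndt80 falls to about a tenth of its normal amount without auxin or TIR1. Otherwise normal cells look almost unchanged, but about half of spo13Δ cells divide a second time. Someone comparing a tagged double mutant with the familiar spo13Δ phenotype can therefore credit a deletion with a rescue supplied by the tag.

That cannot happen in this comparison. Her single and double mutants differ only at the candidate gene, and they will be sporulated together. She needs no additional strains or Ndt80 blot to interpret them.

The plan should go ahead as written. She should follow the cultures until the counts level off, use the wild type to confirm efficient meiosis, and repeat with independent isolates. If the double mutant reproducibly yields more four-nucleate cells than spo13Δ, she should conclude that the deletion suppresses the defect.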